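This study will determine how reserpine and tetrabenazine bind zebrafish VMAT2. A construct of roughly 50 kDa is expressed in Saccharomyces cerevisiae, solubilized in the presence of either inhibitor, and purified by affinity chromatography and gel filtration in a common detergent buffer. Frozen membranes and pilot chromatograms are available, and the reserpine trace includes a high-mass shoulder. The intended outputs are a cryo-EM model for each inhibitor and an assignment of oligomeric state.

Primary samples. Bound structures will be sought from protein dosed after purification, initially with 100 µM inhibitor in molar excess for two hours on ice. This takes priority because persistence in energized vesicles does not guarantee occupancy after extraction and washing, whereas even reserpine can bind purified protein without a proton gradient. One subsequent drug-free gel filtration and concentration will be permitted. Weak reference substrates will be added last, at 1–10 mM for one hour on ice, without removal.

Particle identity. Extractions with and without inhibitor will be compared by gel filtration. A shift will count as evidence of neither occupancy nor oligomerization, because drug can promote capture of host complexes. The shoulder will be identified by color, SDS-PAGE and mass spectrometry searched against the complete yeast proteome.

Particle selection. A homogeneous host complex may be retained to improve alignment of this small protein. If inhibitor promotes its formation, dosing will occur both at extraction and after purification.

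Occupancy. Each preparation will supply matched grids with and without the final dose, and both pocket density and conformation will be compared. Extraction-only maps will first be fitted with an unliganded, lumen-facing, partially occluded model. Ligands will be built only where density supports them. An empty pocket will not be interpreted as dissociation, since the drug may never have bound.

Partner validation. Colocalization and co-immunoprecipitation will assess whether any association occurs in cells. Comparison with partner-free structures will assess distortion separately, because an artificial partner can still leave the binding site faithful.

Limitations. The rationale derives from one truncated transporter, dosed within a complex from one host, and findings across laboratories are inconsistent. The concentrations are not established minima. The analyst must therefore check the matched maps for each inhibitor and may drop the final dose only after confirming occupancy without it.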